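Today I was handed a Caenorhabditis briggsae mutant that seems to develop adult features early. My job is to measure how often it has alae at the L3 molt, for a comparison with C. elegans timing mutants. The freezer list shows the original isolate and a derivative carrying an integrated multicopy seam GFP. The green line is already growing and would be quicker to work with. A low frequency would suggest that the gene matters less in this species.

A low frequency could also come from the array. In C. elegans lin-42 nulls, scm::gfp nearly eliminates precocious alae, although not every hypodermal reporter does. That does not establish anything for C. briggsae, so I need to test this particular line. I will thaw the original isolate, feed and stage both strains identically, and grade alae as absent, partial or complete under DIC. About 20 each should expose gross suppression. If the marker shifts the frequency or completeness, my species comparison will use only unmarked animals.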